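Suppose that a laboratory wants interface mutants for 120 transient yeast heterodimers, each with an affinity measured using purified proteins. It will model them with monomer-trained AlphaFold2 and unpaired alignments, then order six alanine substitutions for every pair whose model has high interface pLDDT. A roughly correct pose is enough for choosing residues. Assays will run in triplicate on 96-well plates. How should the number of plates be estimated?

The familiar worry, that some pairs do not bind at all, is answered by the measured affinities.

The plate count, however, rests on a program's opinion of its own output. Such an opinion may single out the best answers while blurring the boundary between adequate and useless ones. A separate measurement can do better if it captures the way in which the failures fail.

Here the adequate answers are medium-accuracy poses, whose interface pLDDT can overlap with that of wrong ones. A strict cutoff would leave good targets out of the budget, and a loose one would spend eighteen wells on each misplaced interface admitted. Wrong models often have chains that scarcely meet, which is probably why interaction energy can separate them more cleanly. Interface pLDDT is little better than pTM at this, and nears energy only in recognising high-accuracy models.

Score before counting. Apply Rosetta FastRelax with backbone and side chains constrained to their starting positions and ramping disabled, so that clashes do not dominate. Calculate cross-interface energy in InterfaceAnalyzer with REF15, provisionally accepting about −16 Rosetta units or lower. Since results differ between laboratories, confirm the advantage and adjust the cutoff on comparable complexes of known structure. Then allow eighteen wells per accepted pair, plus wild-type controls.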